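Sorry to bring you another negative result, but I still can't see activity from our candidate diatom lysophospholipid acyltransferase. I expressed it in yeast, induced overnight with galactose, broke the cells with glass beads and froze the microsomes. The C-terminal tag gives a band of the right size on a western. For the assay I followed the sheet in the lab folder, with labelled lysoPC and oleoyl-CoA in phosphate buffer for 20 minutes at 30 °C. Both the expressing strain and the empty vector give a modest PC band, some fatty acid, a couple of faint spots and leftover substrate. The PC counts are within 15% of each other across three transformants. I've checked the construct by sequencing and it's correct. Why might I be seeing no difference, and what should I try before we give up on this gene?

Yeast's own acyltransferase, Ale1, is probably masking yours. Unless your host already lacks it, move to an ale1 deletion strain, with ALE1 on a plasmid as a positive control.

Both reactions may also have exhausted their oleoyl-CoA by 20 minutes. Try your existing microsomes at 1 to 5 µg for 1, 2 and 5 minutes, with and without fresh oleoyl-CoA. PC formed without it suggests background transacylation.

Your enzyme may instead prefer other substrates, so test 16:0, 16:1 and 20:5 acyl-CoAs, then lysoPA, lysoPE and lysoPG.

Finally, a band doesn't prove correct folding, so induce at 20 °C and assay unfrozen microsomes. If the positive control works and yours stays blank, try Nicotiana benthamiana before dropping the gene.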